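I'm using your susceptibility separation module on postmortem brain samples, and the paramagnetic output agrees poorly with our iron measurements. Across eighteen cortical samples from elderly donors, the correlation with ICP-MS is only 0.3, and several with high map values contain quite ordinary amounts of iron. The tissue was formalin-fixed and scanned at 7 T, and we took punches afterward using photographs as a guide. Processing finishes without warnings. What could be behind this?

My best bet is that the high readings come from something other than iron in the punched tissue, which wouldn't trigger a warning. I'd check these in order:

- Air or residual blood may be inflating values. Sulcal bubbles look paramagnetic without containing iron, and surface vessels bloom into cortex. Mask them generously, or degas and rescan remaining tissue.
- Punches may not match your regions. Cortical iron varies by layer, so a millimeter matters. Rescan the punched tissue and register the holes to the original images.
- The model may not suit fixed tissue at 7 T. Fixation alters relaxation, and in vivo 3 T defaults can assign excess decay to both components. Check the relaxometric constant, if your method uses one, and supply measured R2 where possible.
- The assay may add scatter. Check reference material recovery and consistent use of wet or dry weight.

Start by viewing the outliers on late-echo magnitude images. Blooming spots suggest air, blood or calcification, while diffuse elevation of both components suggests the model. Then correlate iron with plain QSM and R2*. If either does clearly better, suspect the separation and use that measure instead. If all fail, check the outliers with DAB-enhanced Perls and von Kossa stains.

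With eighteen samples, your correlation's 95% interval is roughly -0.2 to 0.7. Adding iron-rich basal ganglia samples would show whether cortex simply spans too narrow a range.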